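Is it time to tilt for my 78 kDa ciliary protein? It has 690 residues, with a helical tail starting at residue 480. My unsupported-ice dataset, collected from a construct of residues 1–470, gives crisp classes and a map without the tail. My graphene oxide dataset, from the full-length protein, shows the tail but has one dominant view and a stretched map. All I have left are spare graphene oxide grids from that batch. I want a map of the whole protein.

Most people would set the unsupported data aside and try tilting the spare grids, and that is right here.

A short map deserves a second look when full-length protein went onto the grid. Most molecules may then be damaged, probably at the air–water interface, while an intact minority hides behind their classes. Removing those classes and repeating 2D classification with more classes can recover missing views. But your unsupported sample ended at residue 470. None of its particles ever had a tail, so no sorting can find one.

Proceed as follows.

1. Refine the untilted graphene oxide data alone. Save the orientation plot and directional resolution as your baseline.
2. Screen the spare grids for thin ice with well-separated particles. Tilting lengthens the beam's path through the specimen, and a 78 kDa protein has little signal to spare.
3. Collect a modest trial set at 30–35° before committing the session.
4. Correct for motion and estimate defocus locally, since it changes across a tilted image. Sensible contrast transfer function fits do not guarantee that the particles will align.
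5. Pick particles and run ordinary 2D classification. Look for new views showing both secondary structure and the tail.
6. Refine the good tilted particles together with the untilted full-length set. Compare angular coverage and directional resolution with your baseline, and check the helix count against the secondary-structure prediction.
7. Collect more only if new views appear and the map improves. If the trial fails, put your effort into fresh full-length protein and different grid conditions.

Tilting can improve maps below 100 kDa, but outcomes differ between labs, and evidence for such small proteins on graphene oxide is thin. You may get more even density while resolution remains modest. Your trial will show whether a full session is justified.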